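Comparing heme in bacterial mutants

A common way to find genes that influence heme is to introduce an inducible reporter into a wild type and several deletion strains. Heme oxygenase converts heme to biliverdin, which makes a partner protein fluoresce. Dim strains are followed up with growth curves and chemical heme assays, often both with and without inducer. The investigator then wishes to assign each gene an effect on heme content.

An assignment made at this stage can have the wrong sign. All the follow-up measurements concern cells carrying a heme-consuming reporter, and a mutant that is consistently low among them may exceed wild type without it. Uninduced cultures offer no guarantee, since promoters leak. Leakage is a plausible but unproven explanation for reversal, and the frequency of reversal is unknown.

Each candidate therefore requires a comparison without the reporter. Culture mutant and wild type under three conditions: induced, uninduced, and carrying empty vector or no plasmid. Hold medium, heme supply and harvest time constant. Determine heme chemically, normalize to biomass, and form the ratio R of mutant to wild type. Only the third condition isolates the deletion.

The quantity log(R with reporter) − log(R without reporter), with its confidence interval from biological replicates, measures dependence on the construct. Immunoblotting uninduced cells tests for leakage. Finally, confirm the reporter-free result by pyridine hemochrome and by porphyrin fluorescence with an unheated blank subtracted. Where these disagree, leave the gene's effect unassigned.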